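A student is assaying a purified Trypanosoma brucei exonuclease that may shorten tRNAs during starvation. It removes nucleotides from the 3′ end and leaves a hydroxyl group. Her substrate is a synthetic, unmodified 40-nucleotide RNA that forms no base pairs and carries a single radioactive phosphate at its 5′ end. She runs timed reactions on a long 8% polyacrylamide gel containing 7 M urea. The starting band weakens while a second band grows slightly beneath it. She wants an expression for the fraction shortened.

The derivation starts with what determines a band's position. An RNA's charge grows with its length, but so does its drag, so separation comes mainly from sieving by the gel. Among chains with comparable shapes and the same end chemistry, shorter ones pass through more easily.

That condition can fail for tRNA, whose stable hairpins can survive in urea. On this kind of gel, CCA-less tRNA-Thr from starved T. brucei runs above the intact molecule, possibly because altered folding outweighs the loss of three nucleotides. Such a doublet has to be assigned by testing its 3′ ends.

This substrate, however, is an unmodified chain that forms no base pairs. It has no fold for trimming to alter and no attached amino acid, and the reaction contains no precursor. The ordinary reading applies, so the lower band is the shortened product.

Next, consider intensity. Each molecule has one label, at the end that the enzyme leaves alone. If I molecules are intact and P are shortened, their signals are S(upper) = kI and S(lower) = kP, where k covers labelling efficiency, loading and exposure. Within a lane, k cancels:

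Fraction shortened = P / (P + I) = S(lower) / [S(lower) + S(upper)].

No length correction is needed, because removing 3′ nucleotides removes no label.

She should proceed as follows.

1. Locate the full-length substrate using the zero-time lane.
2. Take an exposure in which neither band is saturated.
3. Integrate both bands and subtract local background.
4. Include any further, shorter products in the lower signal.
5. Apply the formula to each lane and plot the result against time.

For example, a product signal one third as strong as the remaining substrate signal means that a quarter of the molecules have been shortened. She can report this directly, without a ligation or tail repair assay.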